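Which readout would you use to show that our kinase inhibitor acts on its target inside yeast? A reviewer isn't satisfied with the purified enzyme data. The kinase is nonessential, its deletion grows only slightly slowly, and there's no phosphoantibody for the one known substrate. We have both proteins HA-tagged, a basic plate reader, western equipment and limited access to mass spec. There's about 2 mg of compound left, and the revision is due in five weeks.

I'd use the substrate's mobility on a Phos-tag gel, blotted for HA.

1. First, without using compound, compare wild type, the kinase deletion and phosphatase-treated extract. Use TCA extracts and start with 25 to 50 µM Phos-tag, washing with EDTA before transfer.
2. If there's a kinase-dependent shift, treat 1 ml cultures with DMSO or roughly 1, 10 and 50 µM inhibitor, sampling at 15 and 60 minutes. Inhibition by some compounds, such as covalent CMK, can fade within about one cell cycle in liquid. Evidence for this is mixed, so compare both times for yours. Triplicates should use under 0.2 mg. Look for a dose-dependent approach to the deletion pattern, with kinase levels unchanged.
3. If nothing happens, try a pdr5 deletion to reduce efflux.

Book mass spec now, so that if no shift appears by week two you can measure phosphopeptides from immunoprecipitated substrate. Skip growth assays, since the phenotype is too weak.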